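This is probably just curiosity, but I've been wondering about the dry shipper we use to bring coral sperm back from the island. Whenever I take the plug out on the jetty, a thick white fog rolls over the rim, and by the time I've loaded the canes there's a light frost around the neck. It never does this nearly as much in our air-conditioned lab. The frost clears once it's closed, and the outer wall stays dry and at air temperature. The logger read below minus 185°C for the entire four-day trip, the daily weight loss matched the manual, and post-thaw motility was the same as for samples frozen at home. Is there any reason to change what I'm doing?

No, carry on as you are. The fog is moisture in the air condensing into tiny droplets as it meets the cold nitrogen gas, and the frost is the same moisture freezing on the neck. Warm sea air holds far more water than air-conditioned lab air, so you see much more of both on the jetty, especially when a breeze stirs the opening.

Your checks also show that the shipper is doing its job. The logger stayed well below the roughly minus 130°C at which you would start to worry about the samples, nitrogen loss was on specification, and motility was unaffected. A failing vacuum would typically show up as a cold, sweating or frosted outer wall, frost that persists with the plug in, or faster weight loss, and you have none of those.

The only practical consequence of the humidity is that a little ice can build up inside over repeated trips. Having the canes ready before you open it keeps that down, as does wiping any frost off the plug so that it doesn't stick. Between field seasons, let the empty shipper warm up and dry fully as the manual describes, since water in the absorbent reduces how much nitrogen it can hold.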